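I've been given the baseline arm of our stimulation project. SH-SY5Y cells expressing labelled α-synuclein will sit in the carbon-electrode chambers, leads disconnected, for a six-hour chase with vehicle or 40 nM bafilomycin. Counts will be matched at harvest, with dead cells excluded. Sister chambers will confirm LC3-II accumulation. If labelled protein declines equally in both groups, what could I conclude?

Cell loss would be the first objection, but I'm comparing equal numbers of living cells.

The design does resemble one in which an inhibitor is checked under one condition and relied on under another, where it might no longer work. Electrical stimulation can, for unknown reasons, largely erase the LC3-II signal of a bafilomycin block, making continued protein loss ambiguous. That requires current, though, and my leads are disconnected. The sister chambers and the experimental ones experience the same conditions.

The ordinary comparison therefore stands, and I need no stimulated validation arm. I'll confirm that the drug raises normalized LC3-II and compare the declines across replicates. If they match closely, I can conclude that bafilomycin-sensitive degradation contributes little to this protein's loss over six hours in unstimulated cells.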